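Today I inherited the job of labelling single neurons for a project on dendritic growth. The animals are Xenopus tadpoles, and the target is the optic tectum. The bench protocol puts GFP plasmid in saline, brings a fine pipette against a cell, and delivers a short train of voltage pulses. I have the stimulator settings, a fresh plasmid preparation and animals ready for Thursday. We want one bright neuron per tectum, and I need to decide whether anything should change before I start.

The filling solution deserves a moment's thought. In blind electroporation of mouse cortex, saline or ACSF can give convincing contacts without any labelled neurons, which makes potassium gluconate internal solution the default there. Even that advice rests on one laboratory's work, and the proposed explanation involving sodium is untested.

My animals are tadpoles, though, and saline is an established, working vehicle for single-cell electroporation in them. The mouse problem gives me no reason to alter this protocol, so I will keep the saline.

On Thursday I will anaesthetise the animals, fill the pipette, check that the tip is clear, and position it in the tectum. I will use the existing pulse settings rather than borrowing voltages meant for mice, and record each site. After recovery and the protocol's usual expression period, I will screen for fluorescence and keep animals with one well-filled neuron. If neighbouring cells light up together, I will turn the voltage down. Otherwise, the imaging can proceed on schedule.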